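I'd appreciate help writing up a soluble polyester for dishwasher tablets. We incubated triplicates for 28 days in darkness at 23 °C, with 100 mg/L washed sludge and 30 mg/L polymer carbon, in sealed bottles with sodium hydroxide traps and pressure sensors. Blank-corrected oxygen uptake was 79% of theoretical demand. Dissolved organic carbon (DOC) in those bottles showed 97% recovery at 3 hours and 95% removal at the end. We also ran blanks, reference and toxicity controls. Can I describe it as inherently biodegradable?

Yes, provided the routine checks hold. Polymer results become doubtful when they rest on DOC alone, because fragments can sorb to sludge or glass long after a clean 3-hour sample. You measured oxygen consumption in those same bottles, and sorption does not consume oxygen. Your result can be read at face value.

Finish the write-up as follows.

1. State the loading. Your 100 mg/L of solids gives about 3.3 mg per mg carbon, within the appropriate ranges of 100–500 mg/L and 2.5–4. Describe the sludge's source, aeration and washing.
2. Document the oxygen supply. The headspace should have covered the polymer's full demand plus sludge respiration, roughly 1–1.3 mg O₂ per mg solids. Your blanks give the actual figure.
3. Show the conversion. Oxygen in grams equals 32ΔPV/(8.314T), where ΔP is the pressure drop in pascals, V is headspace in cubic metres and T is about 296 K.
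4. Show the percentage for each bottle as 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose.
5. Tabulate the validity checks. The reference should have reached 60% within 14 days, with blank consumption of 150 mg O₂/L or less, replicate relative standard deviation of 20% or less, and final pH between 6.0 and 8.5. Confirm that the toxicity control showed no inhibition.
6. Present both readouts. Your 79% clears the 60% oxygen pass level. The 16-point difference from DOC removal is ordinary, since the microbes turn some carbon into biomass.

You could then write: "The polymer was inherently biodegradable under the test conditions, reaching 79% of theoretical oxygen demand in 28 days, with 95% DOC removal."

Describe the setup fully, as it is not a standardized test, and avoid claiming that every constituent degrades. Nothing in these data calls for a repeat run, a sorption correction or a search for residues.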